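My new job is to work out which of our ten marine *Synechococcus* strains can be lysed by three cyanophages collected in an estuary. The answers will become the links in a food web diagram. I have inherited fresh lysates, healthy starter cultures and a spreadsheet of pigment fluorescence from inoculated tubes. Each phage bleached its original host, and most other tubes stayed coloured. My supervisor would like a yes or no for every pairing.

Those coloured tubes cannot yet become missing links. In *Ostreococcus*, viruses can clear soft agarose lawns of strains that survive in liquid, and occasionally the reverse holds. I don't know whether that carries over to our cyanobacteria, so I will check every pairing both ways, including strains that look untouched.

I will match starters, lysates, light and temperature. Borrowing the algal recipe as a starting point, I will embed growing cells in 0.15% agarose, add duplicate 3 µl spots and grade clearing after seven days. Parallel tubes will get about 10^6 cells and 10^7 phage per ml, with fluorescence relative to controls followed for fifteen days. Strains that refuse to form lawns will get several liquid doses and a liquid-only verdict.

Where outcomes conflict, I will dilute the lysate and look for discrete plaques as evidence of propagation. I will also calculate ln(final/initial phage concentration) and verify gains by titrating on the original host against a cell-free control.

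My supervisor will get separate entries for plates, tubes and production. Repeatable conflicts will read "assay-dependent", and two negatives will read "no detected lysis".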